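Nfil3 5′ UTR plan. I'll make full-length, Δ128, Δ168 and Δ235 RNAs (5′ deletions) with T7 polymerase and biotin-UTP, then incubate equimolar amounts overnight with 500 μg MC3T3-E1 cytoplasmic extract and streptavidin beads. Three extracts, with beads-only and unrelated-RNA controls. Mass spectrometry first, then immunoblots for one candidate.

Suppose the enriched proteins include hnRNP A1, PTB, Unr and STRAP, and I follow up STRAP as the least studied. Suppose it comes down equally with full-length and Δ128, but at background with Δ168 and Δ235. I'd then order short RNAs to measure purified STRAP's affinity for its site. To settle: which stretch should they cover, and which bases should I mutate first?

Going from a deletion series to short oligos and point mutants works well for proteins that grip a short RNA motif themselves, as hnRNP A1 and PTB do through their RNA recognition motifs. It relies on the recovered protein being the one that touches the RNA, and an overnight pull-down from crude extract doesn't establish that, because whole complexes come down.

STRAP is a poor fit for that assumption. It is a WD40 scaffold with no classical RNA-binding domain, and its other name is Unrip, for Unr-interacting protein. Unr, which binds single-stranded RNA through five cold-shock domains, is in your enriched list. Some WD40 proteins do contact RNA, so direct binding isn't excluded, but the simplest reading is that Unr binds the UTR and brings STRAP along. That would give exactly your deletion pattern, with clean beads-only and unrelated-RNA controls. hnRNP A1 could in principle be a passenger too, but it binds RNA well on its own and your follow-up doesn't depend on it.

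The mapping also has a limit. It shows that something in nucleotides 129–168 is needed for recruitment in these truncated RNAs. The site could straddle position 168, or that stretch could support a fold further downstream, so those 40 bases alone may not be sufficient.

I wouldn't order a STRAP mutant series yet, because purified STRAP will most likely show little or no specific binding, leaving no affinity to measure. First blot your existing pull-downs for Unr, which I expect to disappear between Δ128 and Δ168 as well, and check whether depleting Unr removes STRAP. Then test STRAP alone, Unr alone and both together on Δ128 RNA, with Δ168 as the negative. If Unr is the bridge, order roughly nucleotides 115–190, confirm that it binds, and first change any purine-rich runs resembling AAGUA or AACG within 129–168 to pyrimidines. You would then be measuring Unr's affinity and STRAP's recruitment to that complex.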